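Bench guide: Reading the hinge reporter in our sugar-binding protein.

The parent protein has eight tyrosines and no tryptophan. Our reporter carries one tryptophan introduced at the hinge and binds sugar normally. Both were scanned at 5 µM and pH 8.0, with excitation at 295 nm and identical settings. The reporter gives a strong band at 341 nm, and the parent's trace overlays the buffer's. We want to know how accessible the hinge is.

1. Compare the parent with the reporter first, because this establishes what is emitting. Near pH 8, some protein tyrosines become tyrosinate, which is excited at 295 nm and resembles partly exposed tryptophan at 340-345 nm. An emitting parent would call for 7-azatryptophan at the hinge, excited at 310 nm. Ours is dark under matched conditions, so standard analysis applies.
2. Remove the buffer contribution and locate the corrected maximum, since scattered light can displace it. A value of 341 nm is consistent with partial exposure.
3. Titrate the reporter with acrylamide, because peak position reflects polarity and only indirectly reflects access. Adjust intensities for added volume and quencher absorbance so that neither counts as quenching.
4. Obtain K from F₀/F = 1 + K[acrylamide], where F₀ is the starting intensity. Divide K by the unquenched lifetime, since lifetime also affects the slope.
5. Compare this rate with that of N-acetyltryptophanamide, which provides an unshielded benchmark. The further it falls below that benchmark, the more protected the hinge is. No additional construct is needed.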